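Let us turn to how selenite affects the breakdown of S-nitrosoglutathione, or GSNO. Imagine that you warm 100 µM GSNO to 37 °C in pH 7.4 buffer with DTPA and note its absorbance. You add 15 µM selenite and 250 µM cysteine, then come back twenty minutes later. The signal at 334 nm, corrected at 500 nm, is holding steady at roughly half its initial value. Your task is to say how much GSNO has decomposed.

A reading like this can arise in two stages. GSNO disappears in about five minutes, and then secondary products lift the absorbance to a plateau that survives the 500 nm correction. You probably missed a complete reaction while you were away.

So run it again and scan twice a minute. Plot A334 − A500, and divide the drop from start to trough by the starting value. Report that fraction with the trough's time. Because the stages may overlap, it is a lower bound, so also look for loss of the 334 nm band in your spectra.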